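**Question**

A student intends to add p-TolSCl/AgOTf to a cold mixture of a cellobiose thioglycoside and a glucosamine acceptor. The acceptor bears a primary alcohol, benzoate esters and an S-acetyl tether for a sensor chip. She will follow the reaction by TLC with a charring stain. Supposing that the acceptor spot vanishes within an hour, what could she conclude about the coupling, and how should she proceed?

**Model answer**

She is inferring that a product forms from the loss of a starting material. That works only if the material has one available fate. When an aggressive reagent shares a flask with two groups of the kind it favours, side reactions can clear a spot just as coupling does.

Her promoter favours sulfur, which occurs in the tether as well as the donor. The plate could thus overstate her success, and she might scale up a reaction that makes almost nothing. She can conclude only that the acceptor has been consumed.

A thioester is not a safe bystander in a premixed thioglycoside coupling. The product can be scarce, probably because the promoter also reacts there, though that mechanism is unproven. Preactivation can restore yields to roughly 70%.

She should therefore give the donor alone 3 equivalents of AgOTf and just 1.0 of p-TolSCl at −78 °C, and withhold the acceptor (0.9 equivalent) until the donor has disappeared. After warming to −20 °C and quenching, she should confirm the trisaccharide's mass and find the S-acetyl signals near 2.3 ppm (proton) and 195 ppm (carbon).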